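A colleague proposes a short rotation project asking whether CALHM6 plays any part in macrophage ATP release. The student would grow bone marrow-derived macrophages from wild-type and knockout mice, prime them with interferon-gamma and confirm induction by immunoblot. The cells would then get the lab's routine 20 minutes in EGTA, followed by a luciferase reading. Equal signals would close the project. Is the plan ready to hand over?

It needs a different assay. Chelation suits CALHM1, but shows no CALHM6-dependent release in these macrophages even after priming, so the student would wrongly dismiss a role despite a convincing blot.

Use unprimed cells in their normal calcium-containing medium. Let ATP build up for three hours after adding 100 ng/ml LPS, 50 µg/ml poly(I:C) and, to curb degradation, 1 mM ARL 67156. Compare the genotypes' gains over their own inhibitor-only wells, with LDH as a coarse check on lysis. Hand the project over with that substitution.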